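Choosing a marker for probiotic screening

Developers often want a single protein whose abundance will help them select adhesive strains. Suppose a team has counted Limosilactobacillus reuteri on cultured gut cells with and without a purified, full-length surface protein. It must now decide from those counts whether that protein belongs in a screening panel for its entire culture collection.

A quick verdict could exclude a real adhesin because adding it failed to lower the counts. Intact protein can link bacteria to gut cells, overwhelming competition and sometimes increasing attachment by an order of magnitude. Before deciding, express the ligand-binding domain alone and confirm by flow cytometry that it binds gut cells but not bacteria. Assay it alongside intact protein and an irrelevant control at equal doses. If the domain lowers attachment while intact protein raises it, retain the candidate. How widespread such linking is remains unknown, so check each protein.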